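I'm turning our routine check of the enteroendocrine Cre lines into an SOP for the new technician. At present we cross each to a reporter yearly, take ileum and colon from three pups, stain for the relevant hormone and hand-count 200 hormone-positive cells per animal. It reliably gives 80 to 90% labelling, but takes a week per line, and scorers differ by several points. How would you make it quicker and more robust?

I'd automate the counting and add a specificity check. Your current assay shows how many hormone-positive cells are labelled, but a line could score 90% while also recombining in the wrong cells.

Fix Swiss rolls in 4% paraformaldehyde for two to four hours, cryoprotect overnight in 30% sucrose and cut at 10 µm. Stain all lines in one batch for hormone, EpCAM and DAPI, using native reporter fluorescence. Scan at fixed settings and use a saved QuPath classifier, validated once against your hand counts. Keep three animals and at least 200 cells each. Sampling alone gives about five points of uncertainty either way at that count, so your scorers may be doing fine.

Report the percentage of hormone-positive cells labelled, the percentage of all labelled cells (including stroma) that are hormone-positive, and any labelling outside the epithelium. Use adults at your experimental age, since off-target labelling can accumulate, and add duodenum, pancreas and a Cre-negative control. BAC proglucagon-Cre, for example, labels hormone-negative mesenchymal cells in villus cores that are easily missed in pups. For that driver, also stain for vimentin and αSMA and score many villus cores, as the labelling is clustered.

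Include example images and pass criteria, such as at least 75% labelling, with any stromal labelling or wholly labelled crypts referred to you. Reporter-positive, hormone-negative cells need a baseline for each line, because related endocrine lineages can label too. Flow cytometry is quicker if your antibodies suit it, but epithelial preparations will miss stromal recombination.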